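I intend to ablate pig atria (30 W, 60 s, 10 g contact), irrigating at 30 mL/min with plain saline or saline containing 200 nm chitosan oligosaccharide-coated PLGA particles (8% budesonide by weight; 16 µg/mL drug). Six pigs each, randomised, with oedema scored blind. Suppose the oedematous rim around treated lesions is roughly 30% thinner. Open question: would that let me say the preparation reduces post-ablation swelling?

A thinner rim could reflect either less swelling or a weaker burn, so the first question is what the additives do to the irrigant. At 8% loading, 16 µg/mL budesonide corresponds to 0.2 mg/mL of particles, roughly 0.02% by volume, against 9 mg/mL of sodium chloride. Altering radiofrequency delivery appreciably takes a substantial conductivity change, as with half-normal saline. This little PLGA, even with its charged coating and counterions, should change conductivity by well under 1%. Viscosity and cooling should likewise be essentially unchanged, and 200 nm particles are far smaller than irrigation ports. Even small aggregates would pass. Routine impedance records and necrotic core dimensions can confirm comparable ablation.

The components also have effects of their own. Chitosan oligosaccharide promotes adhesion to tissue and may influence inflammation, while PLGA hydrolyses to acids, although too slowly and in too small a quantity to matter in buffered blood. Each lesion receives about 6 mg of particles and 0.48 mg of budesonide, much of which will enter the circulation, so the steroid could act systemically as well as locally. These possibilities affect the explanation for a benefit, but all are actions of the preparation. Separate control animals prevent drug carryover from blurring the comparison.

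A roughly 30% thinner rim, supported with the pig as the unit of analysis, would therefore justify saying that the preparation reduces post-ablation oedema relative to saline at the time examined. Crediting budesonide specifically, or nanoparticle delivery, would require blank-particle and free-drug arms, but the stated claim does not.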